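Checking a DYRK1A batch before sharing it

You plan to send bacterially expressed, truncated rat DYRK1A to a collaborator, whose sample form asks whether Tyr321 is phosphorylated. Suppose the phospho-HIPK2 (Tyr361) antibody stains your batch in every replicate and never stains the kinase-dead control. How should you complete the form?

Problem: This antibody also stains bacterially made Y321F, which has no tyrosine at the target position. A kinase-dead control removes all autophosphorylation, so it cannot locate the signal, however often you repeat it.

Check: Before specifying a site, run equal amounts of your own wild-type, kinase-dead and Y321F proteins together. Regard the antibody as not site-specific if Y321F exceeds the kinase-dead background. A vanished band counts towards specificity only if Y321F still autophosphorylates other sites.

Action: Enter "tyrosine autophosphorylation detected, residue not assigned" and send the batch.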